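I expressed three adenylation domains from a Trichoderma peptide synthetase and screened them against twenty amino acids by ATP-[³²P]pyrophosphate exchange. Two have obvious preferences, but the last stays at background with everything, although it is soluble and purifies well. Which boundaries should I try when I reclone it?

Hold off recloning. Exchange requires reversal of adenylation, so a working domain can score zero. Hydroxylamine trapping needs only the forward reaction.

Incubate 10 µM enzyme with each amino acid (5 mM), 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in Tris (pH 8) for 16 hours at 30 °C. Add acidic ferric chloride, spin and read at 540 nm against no-enzyme blanks.

Confirm the best hit by intact mass, using a construct with its phosphopantetheinylated carrier. Limit amino acid and ATP to about two equivalents, because repeated attachment can hide the single-residue shift.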